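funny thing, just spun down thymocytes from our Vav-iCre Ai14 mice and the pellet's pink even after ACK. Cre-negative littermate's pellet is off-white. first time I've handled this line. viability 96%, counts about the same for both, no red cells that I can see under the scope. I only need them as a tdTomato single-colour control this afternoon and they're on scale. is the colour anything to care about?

No, the pink is the tdTomato itself. Ai14 expresses it very strongly, and Vav-iCre switches it on in essentially all thymocytes, so a pellet contains enough to see in room light. The off-white littermate pellet and absence of red cells fit that, and your viability and counts are fine. Skip any further ACK, which would only cost you cells.

Since they're on scale, go ahead and use them. Nearly every cell will be positive, so mix in some unstained Cre-negative thymocytes to give you a matched negative peak, and keep viability dye out of that tube.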